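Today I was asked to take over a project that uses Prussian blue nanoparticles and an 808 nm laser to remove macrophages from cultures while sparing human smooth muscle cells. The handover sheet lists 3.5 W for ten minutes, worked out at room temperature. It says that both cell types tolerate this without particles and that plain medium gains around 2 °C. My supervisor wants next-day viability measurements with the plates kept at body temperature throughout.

Can I keep 3.5 W? On paper the wells reach 39 °C, and ten minutes there amounts to almost no thermal dose. But that sum uses a bulk reading, and I do not know the temperature where the beam meets the cells. I am also giving up about 15 °C of cushion, with injury starting somewhere around 41–45 °C. I had better assume the old setting will harm the very cells I mean to spare.

If tolerance falls three to five times, my ceiling is about 0.7–1.2 W. Support for that range is slim and may not extend to these cells, so I will use it only to decide where to look.

First, I will plate each cell type separately without particles, using the plate, volume and heater intended for the real assay. At 37 °C, I will give ten-minute exposures at 0.35, 0.7, 1.05, 1.4 and 1.75 W. Opening at a tenth feels low, but opening at 1.2 W could leave me without a single safe point. My zero-power wells will spend just as long on the heater.

Second, at 24 hours I will subtract blanks and express metabolic signal as a fraction of those zero-power wells. I want counts as well as a death stain, since missing cells will not stain.

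Third, I will pick a power below the point where the more fragile type starts to decline, and require at least 90% viability over three experiments.

Fourth, I will find a particle concentration that does no harm in the dark, load the cells and wash off the excess. Then I can compare no treatment, light alone, particles alone and both together, expecting loss only with both. Killing may hold up despite the reduced power, given the warmer start.

Finally, I will note the starting temperature and watts per square centimetre of beam, and mark the setting as valid for these cultures on this rig only.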